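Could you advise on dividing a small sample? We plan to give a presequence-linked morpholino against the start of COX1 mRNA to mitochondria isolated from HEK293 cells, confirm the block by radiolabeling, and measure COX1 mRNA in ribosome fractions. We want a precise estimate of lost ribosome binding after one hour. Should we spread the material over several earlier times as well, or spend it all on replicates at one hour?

You are counting bound copies of a message while interfering with its use. If that also shrank the total supply, missing copies would be scored as unbound ones, and early samples would be valuable.

In cultured human cells this is a real risk. A blocking morpholino can lower COX1 mRNA quickly and strongly without cutting it, possibly because translation is impaired. Labs get mixed RNA results from inhibiting translation, so check that if you ever move to cells.

Your mitochondria, though, are isolated before treatment, and silencing in that preparation leaves mRNA levels unchanged. Less message on the ribosomes therefore means less binding, and earlier samples would only cost you precision. Put the material into one-hour replicates, with equal amounts of treated and control mitochondria, and compare the fractions as usual.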